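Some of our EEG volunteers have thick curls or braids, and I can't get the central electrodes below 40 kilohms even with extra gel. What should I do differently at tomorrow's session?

Most likely the hair is holding the electrodes off the scalp, so work on making a path to the skin. Extra gel mostly spreads through the hair and risks bridging.

Message volunteers today, asking them to arrive with a clean, dry scalp, without oils or leave-in products if their style allows. Ask about their hairstyle, don't expect installed braids to come out, and allow an extra 30 minutes.

For loose curls, mark your central sites, part the hair through them and, with permission, secure it in flat braids or twists running between electrode positions. Volunteers may prefer to do this themselves. With existing braids, use the exposed partings, shifting electrodes slightly and noting their positions. Go up a cap size if needed, and hold the crown down with elastic netting.

Prepare the ground and reference first. At each site, move hair aside with a cotton swab, rub gently with abrasive gel, then fill from the scalp upwards with a blunt syringe. Wait five to ten minutes before rechecking, and stop if the skin gets sore.

If the cap still floats, attach individual cup electrodes with Ten20 paste at the essential sites. With active electrodes or a high input impedance amplifier, 40 kilohms may already be usable, so check the live trace for mains noise and drift before turning anyone away.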